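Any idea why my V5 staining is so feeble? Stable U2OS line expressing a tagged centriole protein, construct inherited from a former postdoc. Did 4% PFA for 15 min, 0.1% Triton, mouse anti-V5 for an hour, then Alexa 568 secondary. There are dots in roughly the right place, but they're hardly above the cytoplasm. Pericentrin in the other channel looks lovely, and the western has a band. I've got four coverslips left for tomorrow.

My best bet is the fixation. PFA often masks epitopes in the densely packed centriole and retains soluble tagged protein that drowns out the dots. Pericentrin is abundant and more exposed, so it stains well regardless.

If your coverslips are still unfixed, put two in methanol at −20 °C for 10 minutes. Pre-extract the other two with 0.5% Triton in PHEM buffer for 30 seconds, gently because the cells lift, then fix one in methanol and one in PFA. Block in 3% BSA and stain with anti-V5 at about 1:500 for two hours, or overnight at 4 °C. Omit the primary on one methanol-only coverslip to check for pericentrin bleed-through. If they're already fixed, try 0.5% Triton for 15 minutes and overnight primary.

Crisp dots after methanol or extraction point to masking or soluble background. If everything stays dim, there may simply be too little tag, since a centriole holds few copies of many proteins and a western reports the whole cell's supply. Check the plasmid map, as inherited constructs often carry just one V5. Tyramide amplification is the quick remedy, and recloning with 3xV5 or mNeonGreen is the lasting one. If only some cells have good dots, the line is probably mixed or silencing, so thaw an early vial or pick clones.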